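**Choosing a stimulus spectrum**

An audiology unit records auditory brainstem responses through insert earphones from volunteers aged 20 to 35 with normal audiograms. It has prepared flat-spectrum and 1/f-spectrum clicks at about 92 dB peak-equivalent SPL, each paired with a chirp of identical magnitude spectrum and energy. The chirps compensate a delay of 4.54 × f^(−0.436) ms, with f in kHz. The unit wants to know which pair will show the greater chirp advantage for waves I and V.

A loud chirp does two things. It brings cochlear regions into step, and it weakens the basal response. The likely cause of the weakening is that the base responds to strong low frequencies as well as its own, and these no longer arrive together.

Hence extra low-frequency energy, although apparently attractive, reduces the advantage. Expect an apical gain of roughly two-fifths with either spectrum, against a basal loss that is slight for flat stimuli and up to about a third for 1/f stimuli. The flat pair should win even for wave V, while the 1/f chirp may do nothing for wave I. These sizes are provisional and may differ at other levels.

To measure the balance, present all four stimuli alone and in spectrally matched highpass noise with cutoffs of 0.5, 1, 2, 4 and 8 kHz. Differences between successive responses give the bands. Align each click–chirp pair and integrate absolute amplitude over about 2–5 ms (wave I) and 5–9 ms (wave V). Compute 100 × (chirp − click)/click, bootstrapping over volunteers. Synchronization alone cannot produce negative values.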